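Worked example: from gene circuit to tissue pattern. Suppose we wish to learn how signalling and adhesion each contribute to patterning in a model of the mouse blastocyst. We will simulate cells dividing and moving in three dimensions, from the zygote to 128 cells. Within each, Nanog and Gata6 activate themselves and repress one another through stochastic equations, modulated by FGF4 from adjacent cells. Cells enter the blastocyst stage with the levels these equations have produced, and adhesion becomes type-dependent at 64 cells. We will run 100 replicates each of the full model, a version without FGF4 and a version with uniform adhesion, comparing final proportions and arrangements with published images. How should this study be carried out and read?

The three versions separate two jobs, choosing a fate and reaching a position. One possible worry is that the pattern has been built in through the starting conditions. Here, however, cells enter the blastocyst stage with levels generated by the circuit itself, so no salt-and-pepper arrangement is assigned by hand. Differential adhesion begins later and acts on the identities that have emerged.

We should keep all other parameters identical between versions and fix the thresholds for calling cells Nanog-high, Gata6-high or undecided in advance. For every run, we record the inner cell mass proportions, the fraction of neighbours sharing a fate and the position of Gata6-high cells relative to the cavity, at both 64 and 128 cells. One hundred replicates give a standard error one tenth of the run-to-run standard deviation, enough to resolve substantial differences. Published images should be scored by the same measures at matching stages.

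Because FGF4 favours Gata6, removing it should shift cells towards Nanog and deplete primitive endoderm. Uniform adhesion should leave both fates present in broadly similar proportions but poorly sorted. The full model should give an epiblast cluster with primitive endoderm at its surface.

The study can go ahead as designed. If those outcomes appear, they show that within the model FGF4 balances the fates and adhesion arranges them, and that together these mechanisms are sufficient to reproduce the measured features of the embryo.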